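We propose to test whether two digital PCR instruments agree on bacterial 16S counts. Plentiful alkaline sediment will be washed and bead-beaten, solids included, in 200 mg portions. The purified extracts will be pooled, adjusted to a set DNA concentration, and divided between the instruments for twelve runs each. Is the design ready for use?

Review: Extracting a target amid its surrounding solids can sacrifice more than those solids contribute, possibly through binding or shielding. Sediment can lose intracellular DNA this way at ordinary loads. Labs disagree on this, so anyone estimating abundance should use whole-cell spikes to check whether separating the cells first helps in their matrix.

To distort your conclusion, though, the loss would have to affect the two sides differently. Both instruments receive the same pool at a set concentration, so anything lost is missing equally from each. Keep the solids in, extract as proposed, mix the pool thoroughly, and compare the instruments on matching aliquots.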